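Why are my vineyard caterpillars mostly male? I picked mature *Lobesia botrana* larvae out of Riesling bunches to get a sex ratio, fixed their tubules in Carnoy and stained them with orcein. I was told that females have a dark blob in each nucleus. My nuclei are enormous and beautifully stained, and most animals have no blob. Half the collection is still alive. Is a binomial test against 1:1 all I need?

Hold off on the test, because you have not shown that those larvae are male. The blob is sex chromatin, and *Lobesia botrana* females can lack it in exactly those enormous late-larval nuclei, despite showing it well when younger. Treat your blank slides as unsexed. Open the remaining larvae and look for testes or ovaries, or let them pupate and sex them then, and test those counts. There is no standard figure for how many females get missed. Next season, collect around the third instar and stain known females alongside.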